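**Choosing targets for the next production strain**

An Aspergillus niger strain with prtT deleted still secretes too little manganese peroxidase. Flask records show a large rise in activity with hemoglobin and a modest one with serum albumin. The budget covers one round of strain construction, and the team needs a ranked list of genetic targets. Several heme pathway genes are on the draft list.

**Possible cause:** The strain may be responding to protein. Soy or milk can replace hemoglobin even after prtT deletion, and hemin may have no effect. Albumin understates this response and can send construction toward the wrong pathway.

**Check before ranking:** Grow cultures with autoclaved soy protein at 5 g/L, autoclaved skim milk at 7.5 g/L, and filtered hemoglobin at matched protein doses. Add unsupplemented controls and use 5 g/L casamino acids everywhere. Published hemin responses are inconsistent, so test it freshly prepared, with and without protein. Assay daily for four days, subtract blanks and compute (supplemented − unsupplemented)/(hemoglobin − unsupplemented) for each day.

**Decision:** If soy or milk approaches or exceeds one, rank proteolysis and secretion first. Disrupting the putative secretion regulator vsm1 is one option, though expect a modest gain of perhaps a third. Promote heme genes only if hemin helps, and keep supplementing the new strains.

Protection from residual proteases is an unproven explanation. Before deleting more proteases, follow enzyme survival in cell-free spent medium with and without protein or inhibitors.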